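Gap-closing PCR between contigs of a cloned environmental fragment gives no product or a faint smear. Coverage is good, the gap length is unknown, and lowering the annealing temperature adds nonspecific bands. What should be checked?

Check contig order and orientation first, because the primers may not face each other across a real gap. Identify which ends join the vector in the untrimmed reads, normally two, then confirm that the remaining primers point outward from their contigs, in unique sequence 100 to 200 bases from the ends. With several contigs, test all plausible pairings. Look at the assembly graph too, as the ends may already overlap or meet at a repeat, and discard any host contigs.

In a fosmid, four ends joining vector suggest mixed clones or one circle with two inserts separated by vector copies, which short reads collapse. A normal total length doesn't exclude this. Restreak and use long reads before assuming the contigs are linked.

Next, the gap may be too long. Estimate it by subtracting the summed contig lengths from the insert size on a restriction digest. Use a long-range polymerase with extension time for 10 kb and 1 to 10 ng of purified clone, since excess template encourages smearing.

GC-rich or structured sequence is the other likely cause, particularly if coverage falls towards the gap. Try 3 to 5% DMSO or 1 M betaine with denaturation at 98 °C if the enzyme tolerates it. Raise the annealing temperature again, using a gradient or touchdown.

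To separate these causes, pair each gap primer with a partner inside its own contig. Failure there implicates the primer or template, while success points to pairing, length or structure.

If one more round fails, sequence directly off the clone with the outward primers, or send it for nanopore sequencing, which usually settles both order and gaps. Keep the vector in that assembly so a second copy is visible.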